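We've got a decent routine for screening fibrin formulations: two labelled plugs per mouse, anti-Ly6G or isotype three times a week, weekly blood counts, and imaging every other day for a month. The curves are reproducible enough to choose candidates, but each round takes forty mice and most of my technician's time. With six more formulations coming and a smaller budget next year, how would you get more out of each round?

I'd put all six formulations into one round with a shared reference, and save anti-Ly6G for the best two. Unless neutrophil dependence is what you select on, dropping the antibody arms from the screen halves the mice and removes the injections and most bleeds.

Give each mouse two different formulations, balancing pairings and sides. With six candidates and your reference, 21 mice cover every pairing once and give six plugs per formulation. Analyse with mouse as a random effect, and use your existing variance to check that six is enough. Four plugs per mouse would save more, if your approval allows it and the signals stay separate.

Before booking anything, reanalyse your old curves using only twice weekly images, then only the first 14 or 21 days. If you would have picked the same winners, adopt the lighter schedule. Keep an extra early image if that is where the curves diverge.

A plasmin digestion assay could also weed out poor candidates, provided it ranks your previous formulations correctly.

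For the finalists, or throughout if depletion is essential, consider stopping at two weeks, since neutrophils often rebound despite continued anti-Ly6G. Verify depletion using CD11b, Ly6C and scatter or intracellular Ly6G, because the injected antibody masks surface staining.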